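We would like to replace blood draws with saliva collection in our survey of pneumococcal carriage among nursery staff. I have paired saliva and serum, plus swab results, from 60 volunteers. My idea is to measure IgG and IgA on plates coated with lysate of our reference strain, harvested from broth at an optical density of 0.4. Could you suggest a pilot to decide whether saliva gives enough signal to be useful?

Serum antibodies raised by pneumococcal carriage tend to bind biofilm lysate better than broth lysate, reflecting how the bacteria grow in the nose. With broth lysate alone, you could reject saliva when the coating was responsible for the weak signal. Build the pilot around both preparations.

Start by staining washed 24-hour cultures with 0.1% crystal violet. If your reference strain forms little biofilm, include one that forms plenty, because otherwise you can expect little gain.

Collect the washed adherent layer from an undisturbed 24-hour dish, and lyse it exactly as you lyse your broth cells. Coat each at 2 µg/mL overnight at 4°C, with minimal, matched detergent. Put every specimen and your negative controls on both. Titrate serum around 1:1,000, and establish a separate, much less dilute series for saliva.

Compare carriers with noncarriers on each coating. Report both background-subtracted signals and their biofilm-to-broth ratio, unless the denominator is nearly zero.

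The supporting evidence is thin, especially for IgA, and may not extend to saliva. Your paired specimens will let you check that directly.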